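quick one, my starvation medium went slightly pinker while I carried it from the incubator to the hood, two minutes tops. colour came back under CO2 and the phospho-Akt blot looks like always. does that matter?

No, that's normal. Bicarbonate-buffered medium loses a little CO2 in room air, so the pH rises slightly and the phenol red turns pinker. Two minutes of that is harmless, and with the colour recovering and your phospho-Akt looking as usual, you can keep both the medium and the data.

If you ever need to work outside the incubator for much longer, as in a long stimulation time course, 10 to 25 mM HEPES will hold the pH steadier. For a trip to the hood, carry on as you are.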